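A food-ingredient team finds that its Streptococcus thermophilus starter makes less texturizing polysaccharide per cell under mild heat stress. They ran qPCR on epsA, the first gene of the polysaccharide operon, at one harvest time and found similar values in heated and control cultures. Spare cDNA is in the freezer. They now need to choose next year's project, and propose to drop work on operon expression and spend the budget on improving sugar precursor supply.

Question 1. How does a flat epsA reading come about?

Answer. qPCR measures one short RNA segment, whose abundance reflects its synthesis and decay. Other parts of the operon can be started, terminated or degraded differently. The same reading could therefore accompany steady, falling or rising transcripts downstream.

Question 2. What should be measured before committing the budget?

Answer. Assay every eps gene in the spare cDNA, then through heating and recovery, alongside growth and polysaccharide per cell. Given near-perfect efficiency, each log2 fold change is control minus heated ΔCq, where ΔCq is target minus mean reference Cq. Test disagreement through interactions involving gene and heat, in a model that includes time and random effects for culture and RNA sample.

Question 3. Which outcome would justify dropping the expression project?

Answer. Every gene's confidence interval would have to exclude a meaningful change, and even that would not prove a precursor shortage. Genes that decline ahead of the polymer deserve confirmation with another amplicon and further work. Such divergence is sparsely documented, so the team must measure to find out.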